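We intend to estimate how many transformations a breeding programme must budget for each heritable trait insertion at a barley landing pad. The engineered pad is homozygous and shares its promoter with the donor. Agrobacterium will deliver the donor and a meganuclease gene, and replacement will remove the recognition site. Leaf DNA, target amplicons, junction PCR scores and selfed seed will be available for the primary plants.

Cost will be calculated as transformations performed divided by independent events confirmed in progeny. With I-SceI in such barley, half-cut plants with correct junctions usually fail to transmit targeting, so counting them would understate cost if our nuclease behaves similarly.

We will digest target amplicons with the nuclease beside a completely cut parental control, and test resistant, junction-positive plants first. Several half-cut families will also be tested before that class is dropped. Only events inherited at the pad, with both ends verified, will count toward the budget estimate.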